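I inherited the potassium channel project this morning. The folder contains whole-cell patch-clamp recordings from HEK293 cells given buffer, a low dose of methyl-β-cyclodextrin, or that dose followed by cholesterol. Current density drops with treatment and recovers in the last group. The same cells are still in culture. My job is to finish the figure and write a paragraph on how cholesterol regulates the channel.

What did the treatment actually remove? An electrode can't tell me. Cyclodextrin takes up phosphatidylcholine and sphingolipids too, and at mild doses proteins can leave detergent-resistant membranes while bulk cholesterol reads normal. The same extraction happens before a recording. Loaded cholesterol might restore current by compensating for another lipid, so even recovery plus a cholesterol assay would leave the question open.

I need sister dishes for all three groups, plus time-matched recovery without cholesterol, on three independent occasions. I'll isolate membranes without detergent, assay cholesterol, and send extracts for phosphatidylcholine and sphingolipid measurement. Each gets normalized to protein, with loss calculated as 1 − treated/vehicle. Labs disagree about what falls, so I have to look, remembering that bulk values can hide surface losses.

If cholesterol alone drops and comes back to baseline with the current, I can credit it. If other lipids drop or loading overshoots, my legend will say that the current is cyclodextrin-sensitive and restored by cholesterol loading. Then I'll record from cells with reduced cholesterol synthesis.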